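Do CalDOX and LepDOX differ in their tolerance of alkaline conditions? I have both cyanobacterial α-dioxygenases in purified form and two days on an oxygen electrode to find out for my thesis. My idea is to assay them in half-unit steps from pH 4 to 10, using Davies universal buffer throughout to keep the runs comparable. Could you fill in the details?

Davies buffer would hide the very region you care about. Both enzymes show only weak activity in it, confined to pH 7, although suitable single buffers keep them near maximal from pH 6 to 9. Plain 0.1 M sodium phosphate is a poor replacement, giving much less activity than acetate at pH 6 or Tris at pH 7.

Make three sets at 0.1 M instead. Cover pH 4–6 with sodium acetate, 7–9 with Tris–HCl and 9–10 with glycine–NaOH. Acetate at 6 and Tris at 7 hold their pH weakly, so measure it in the assembled reactions.

For both enzymes, record initial oxygen consumption with 2 mm-scale substrate held at exactly 2 mM myristic acid, in 1% (v/v) Triton X-100 at 25 °C. Expect little activity at pH 4–5. Give each buffer its own symbol, and show any disagreement at pH 9 as a buffer effect.

Begin each day with a reference assay in Tris at pH 7, and answer your thesis question by comparing the enzymes within the Tris and glycine series.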